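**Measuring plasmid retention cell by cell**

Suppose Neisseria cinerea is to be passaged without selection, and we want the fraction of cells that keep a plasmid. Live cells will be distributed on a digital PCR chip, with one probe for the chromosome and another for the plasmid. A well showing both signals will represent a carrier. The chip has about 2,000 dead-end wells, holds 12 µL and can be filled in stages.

The two templates must stay together until they enter a well. The related species N. gonorrhoeae lyses in PCR reagents. Should N. cinerea do likewise, premixing could part plasmids from chromosomes and mimic plasmid loss. Haste reduces the time available for this without eliminating it.

Borrow the order that serves for gonococci. Dilute the culture in fresh medium to about 100 colony-forming units per µL and load 2.5 µL alone. Follow with 8 µL containing 5 µL of 2x master mix, primers, probes, BSA, Tween-20 and extra polymerase. Seal at once with oil and cycle, beginning with 10 minutes at 95°C. Run supernatant (1,000 × g, 15 minutes) to gauge free DNA. After allowing for that background and chance coincidences, divide double-positive wells by all chromosome-positive wells to estimate retention.

A brisk premix might give the same answer. To find out, run replicate, equal portions of one culture both ways, looking for lost double positives or extra single positives after premixing. Unless the two agree, measure every passage with the cells loaded first.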